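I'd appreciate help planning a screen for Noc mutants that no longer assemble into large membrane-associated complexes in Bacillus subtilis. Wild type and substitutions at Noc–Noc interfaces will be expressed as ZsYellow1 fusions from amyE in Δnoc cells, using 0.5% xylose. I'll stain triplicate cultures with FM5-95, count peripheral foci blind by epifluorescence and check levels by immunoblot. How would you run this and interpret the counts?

Replace ZsYellow1 with a monomeric tag, such as mYPet or mNeonGreen, before building the mutants. With the present fusion, focus counts would not reliably tell you which substitutions prevent assembly.

ZsYellow1 forms tetramers, so it supplies the very kind of contact you are trying to remove. Noc dimerises, accumulates on DNA around its binding sites and attaches to the membrane through a weak N-terminal amphipathic helix, which needs many copies acting together. A tetrameric tag on a dimeric protein can crosslink these molecules into larger networks and increase their avidity for the membrane. An interface mutant could therefore keep its peripheral foci and be scored as normal. Having the same tag on wild type doesn't cancel this, because the tag can shrink the difference between wild type and mutant. Neither blind counting nor an immunoblot would reveal it.

Put the new tag on the C terminus with a flexible linker, leaving the membrane-binding helix free. Titrate xylose to give roughly native Noc levels, since 0.5% may overexpress it. Confirm that the wild-type fusion works, for example by rescuing the temperature-sensitive division defect of a noc minD double mutant. Include an N-terminal helix deletion as a reference for lost membrane association.

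Then image your triplicate cultures in exponential phase with identical settings, adding DAPI to the FM5-95. Score roughly 200 cells per culture for peripheral foci per unit cell length and focus intensity, treating cultures as the replicates.

Your best candidates will have fewer peripheral foci, normal amounts of full-length protein and continued nucleoid association. Uniform cytoplasmic signal suggests impaired DNA binding or folding, while a weak or cleaved band suggests instability. Because defective membrane binding also removes peripheral foci, follow up hits with ChIP-qPCR around Noc-binding sites to see whether they have lost spreading.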